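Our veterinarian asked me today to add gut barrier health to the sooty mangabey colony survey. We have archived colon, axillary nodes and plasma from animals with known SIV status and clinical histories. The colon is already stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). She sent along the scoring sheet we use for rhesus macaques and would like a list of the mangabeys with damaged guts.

The sheet assumes that a normal mangabey looks like a normal rhesus. That assumption fails for African green monkeys, whose healthy colons exceed healthy rhesus in both markers and match some with chronic SIV, while the lining stays whole and peripheral nodes hold almost no LPS. Retained material and resident cells contribute to the stain. I cannot borrow the green monkey range either, since it rests on few animals and other natural hosts may differ.

So my first job is a reference range from uninfected mangabeys without bowel disease. I will average 100 × positive area / tissue area over about ten 200× fields each, running chronically infected rhesus as a positive control.

Next I will measure the percentage of epithelial length damaged on claudin-3 sections, and look for LPS and E. coli in colon and nodes. An animal makes her list if it exceeds the mangabey range and shows breaks and distant spread. Its plasma LPS, soluble CD14 and intestinal fatty acid-binding protein will give me an independent check.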